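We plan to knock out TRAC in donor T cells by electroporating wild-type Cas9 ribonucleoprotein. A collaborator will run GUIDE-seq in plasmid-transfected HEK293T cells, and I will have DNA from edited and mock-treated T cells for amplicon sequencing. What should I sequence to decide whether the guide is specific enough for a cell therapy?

Sequence the GUIDE-seq hits plus the candidates from a genome-wide homology search, such as COSMID with up to three mismatches in the 19 PAM-proximal bases. In CD34+ cells given ribonucleoprotein, every cell-line hit can sit at background while sites found only by prediction carry indels, so I would not rely on the hits alone for T cells either. Keep candidates even if they are unedited in HEK293T. Deep-sequence the whole panel in replicate in your T cells, and call a site edited if it reproducibly exceeds the same donor's mock.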